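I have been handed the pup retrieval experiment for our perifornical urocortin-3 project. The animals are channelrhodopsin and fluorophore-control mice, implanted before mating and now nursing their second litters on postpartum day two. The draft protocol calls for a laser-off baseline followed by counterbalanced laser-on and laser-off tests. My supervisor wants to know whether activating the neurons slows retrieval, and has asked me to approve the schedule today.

These mice are nursing their second litters, so they already have weeks of parenting behind them. That settles my one question about the order of sessions.

With pup-naive virgins I would object to the baseline. A first encounter without stimulation can establish parenting that these neurons then fail to override, so I would run ON, OFF, ON and look mainly at the last session. Here there is no first encounter left to protect. A few more minutes of retrieval add almost nothing to what these mothers know, and stimulating first would buy me nothing.

I will approve the draft. I will habituate them to the tether, record the baseline and counterbalance the light conditions, matching postpartum day and light delivery across groups. Then I will compare each dam's ON and OFF latencies and test the group-by-light interaction, treating failures to retrieve as censored. I will also check locomotion, expression and fibre placement. Whatever I find will be a statement about experienced mothers, and I will report it that way.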